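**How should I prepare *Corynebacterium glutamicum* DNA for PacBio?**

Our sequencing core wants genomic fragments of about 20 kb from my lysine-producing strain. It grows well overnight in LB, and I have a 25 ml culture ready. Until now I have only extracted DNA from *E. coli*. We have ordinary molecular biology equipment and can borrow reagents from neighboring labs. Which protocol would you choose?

Use Zymolyase in a mixed-detergent buffer with DTT. An *E. coli*-style detergent lysis may release almost nothing from this organism, while routine physical disruption can leave pieces of just 2–8 kb.

Collect your cells for 5 minutes at 4,000 × g. Add 2 ml of buffer made with 2% (w/v) SDS, 2% (v/v) each of Triton X-100 and Tween-80, 5 mM DTT, 2 mM EDTA, 250 mM NaCl and 1 mg/ml RNase A. Include 30 units (0.3 mg) of Zymolyase 100T. Warm the suspension to 50°C for 30 minutes, then leave it at 37°C for 3 hours with occasional gentle mixing. It should thicken. Follow with phenol:chloroform:isoamyl alcohol and isopropanol, mixing only by inversion, and look for about 20 kb on a low-percentage gel.

A yeast enzyme sounds odd for cells without β-1,3-glucan, but commercial Zymolyase is a mixture of glucanase and protease. The hot step is meant to favor the protease, so keep it, and do not swap in purified glucanase. The mechanism is unconfirmed, but a parallel tube without enzyme will show whether it helps your strain.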